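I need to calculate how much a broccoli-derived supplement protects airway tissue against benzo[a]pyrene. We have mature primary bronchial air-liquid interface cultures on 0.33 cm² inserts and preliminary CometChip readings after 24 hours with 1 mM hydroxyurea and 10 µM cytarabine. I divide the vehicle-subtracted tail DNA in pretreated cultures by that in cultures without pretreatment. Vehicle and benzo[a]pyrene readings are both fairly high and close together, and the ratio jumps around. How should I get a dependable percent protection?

Lower the inhibitors to about 0.25 mM hydroxyurea and 2.5 µM cytarabine, and confirm that level before estimating protection. Your present mixture is tolerated by monolayers but damages differentiated vehicle controls. That can shrink the difference in your denominator until ordinary noise dominates the ratio.

1. Set up basal media with 0, 0.125, 0.25, 0.5 and 1 mM hydroxyurea, paired with 0, 1.25, 2.5, 5 and 10 µM cytarabine. The suggested level has little replication behind it, and your donor may differ.
2. Rinse away mucus. At each level, apply vehicle or 25 µL of 7.5 µg/mL benzo[a]pyrene in buffered saline with 0.5% DMSO. This delivers about 0.57 µg/cm². Keep the inhibitors present for all 24 hours.
3. Check barrier resistance and apical lactate dehydrogenase release. Confirm CYP1A1 induction in parallel inserts.
4. Scrape the cells and digest in 0.025% trypsin with 0.75 mg/mL collagenase for 10 minutes at 37°C. Add trypsin inhibitor, disperse, dilute and load into 40 µm microwells, minimizing time at room temperature.
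5. Run the alkaline assay and take each insert's median percent tail DNA. Pick a noncytotoxic inhibitor level that gives a clear response without lifting controls past 20–30%.
6. Test roughly 0.04–1.14 µg/cm² with and without those inhibitors, against matched vehicles. Choose a clearly positive challenge dose, remembering that toxicity can appear at the top with inhibitors.
7. Repeat the supplement experiment at that dose. Percent protection is 100 × (1 − A/B), where A is the increase over its own vehicle with pretreatment and B is the corresponding increase without pretreatment. Calculate it only when B is clearly above zero.

Interpret any reduction carefully. These breaks are trapped repair intermediates, so slower excision could lower the signal just as fewer adducts would. A direct adduct measurement can distinguish the two.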